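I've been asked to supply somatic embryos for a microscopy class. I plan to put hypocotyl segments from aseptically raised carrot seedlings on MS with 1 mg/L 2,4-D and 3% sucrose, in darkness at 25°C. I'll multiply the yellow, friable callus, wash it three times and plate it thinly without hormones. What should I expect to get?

Leftover auxin could stall the embryos, but three washes and a hormone-free medium deal with that.

I am also taking both a stock recipe and a stock picture of good callus on trust. Where a species responds differently, that can mean dying cultures, or useful tissue thrown away. Mature Catalpa bungei embryos are such a case, for unknown reasons. They give only brown, dying callus on 2,4-D with little cytokinin. They do better on MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, whose green, compact callus turns embryogenic only after later transfers.

But that trouble requires tissue for which the convention is unproven, and mine is carrot hypocotyl, the textbook material for this very method. I expect friable callus in a month or so, then globular, heart and torpedo stages within weeks of removing the auxin. I'll induce on 2,4-D, pick the yellow tissue, wash it and plate it as planned.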